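At about 40% isopropanol, magnetic cleanup beads leave most single DNA strands shorter than 40 nucleotides in the liquid. Pour that away, and the recovered mixture looks much richer in long strands than the original was.

In food microbiology, primers for the gene gyrB also copy its relative parE, which supplies most reads for some bacteria. Delete those reads as off-target, and those species are undercounted. Both cleanups reject a particular part of the target.

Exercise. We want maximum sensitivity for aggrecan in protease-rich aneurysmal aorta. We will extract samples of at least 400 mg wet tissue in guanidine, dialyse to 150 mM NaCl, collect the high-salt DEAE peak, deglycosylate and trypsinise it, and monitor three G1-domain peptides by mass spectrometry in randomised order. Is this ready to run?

Solution. The target exists in several forms, and a step that distinguishes them will under-report those it rejects. Beads sort by length, read filters by gene, and DEAE by charge, largely from glycosaminoglycan chains. Cleaved G1 lacking chains elutes early, so abundant G1 could seem scarce.

Whether reduced background compensates has to be measured, and in this tissue it doesn't. Proteoglycans gain only about threefold overall, and G1 signals end up below those in unfractionated extract. Revise the plan by reserving dialysed extract and measuring the three peptides there. For chain-bearing aggrecan, test C-terminal G3 peptides alongside G1 in the 650–900 mM peak, and report each domain separately.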